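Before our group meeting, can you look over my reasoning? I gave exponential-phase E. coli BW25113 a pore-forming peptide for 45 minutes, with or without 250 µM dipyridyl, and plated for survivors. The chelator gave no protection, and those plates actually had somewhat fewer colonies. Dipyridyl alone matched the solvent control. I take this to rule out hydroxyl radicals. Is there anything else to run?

Yes, you need to see what happened to the radical signal in cells that received both treatments. Dipyridyl can increase that signal, along with DNA breaks and death, when paired with a membrane-active compound, despite being harmless separately. Your extra killing, if reproducible, indicates an interaction. Evidence for this reversal is limited, and other compounds show rescue, so let these measurements decide.

1. Split at least three independent cultures between peptide and solvent, each at 0, 250 and 500 µM dipyridyl.
2. Measure colony-forming units (CFU) and hydroxyphenyl fluorescein fluorescence by flow cytometry throughout, including samples without dye.
3. Compute log10(CFU without peptide / CFU with peptide) for each dose.
4. Treat an undiminished or rising signal as inconclusive. A baseline signal with continued killing means radicals are probably not needed, while a fall in both suggests they contribute.
5. Regardless of the outcome, compare both readouts aerobically and anaerobically without dipyridyl. Grow starters anaerobically, purge the medium, and verify that an obligate aerobe fails to grow.

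If anaerobic killing is just as strong, reactive oxygen is not required, although it might still contribute in air.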